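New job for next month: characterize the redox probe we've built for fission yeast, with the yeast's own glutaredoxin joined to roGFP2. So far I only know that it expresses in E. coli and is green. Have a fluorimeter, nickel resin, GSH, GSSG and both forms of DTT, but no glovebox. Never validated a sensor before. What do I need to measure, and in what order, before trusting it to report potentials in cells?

You need to establish its dynamic range, midpoint and glutathione response, and none requires a glovebox. Run plain roGFP2 alongside throughout, since it exposes assay errors.

- First, purify on nickel and check for cleavage on a gel. Reduce with 10 mM DTT and desalt just before kinetic experiments.
- Record excitation spectra of about 1 µM protein, with emission near 510 nm, after 10 mM DTT or 1 mM diamide. Expect a severalfold change in the 405/488 ratio.
- Titrate with 10 mM total DTT, varying reduced to oxidized over about -330 to -240 mV at pH 7.0. Use degassed, nitrogen-flushed buffer with 1 mM EDTA in capped cuvettes, and wait for stable readings. Fit the oxidized fraction, corrected for the 488 nm intensity change. Three independent runs should give roughly -280 mV for plain roGFP2. Your fusion may differ, perhaps lying around 10 mV more negative, because an attached glutaredoxin can alter the stability of the sensor's disulfide. If the gap is reproducible, use your fusion's own midpoint for cell calculations.
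- Add micromolar GSSG to reduced probe in 1 to 2 mM GSH. A much faster response than roGFP2 shows the glutaredoxin works. GSH stocks contain GSSG, so pretreat with glutathione reductase and NADPH, then remove the enzyme.
- Check that the endpoint ratios hold from pH 6 to 8, and that peroxide alone acts slowly.
- Finally, confirm intact protein, DTT and diamide endpoints, and recovery after washout in yeast. Converting to millivolts also needs cytosolic pH, as 0.1 unit is worth 6 mV.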